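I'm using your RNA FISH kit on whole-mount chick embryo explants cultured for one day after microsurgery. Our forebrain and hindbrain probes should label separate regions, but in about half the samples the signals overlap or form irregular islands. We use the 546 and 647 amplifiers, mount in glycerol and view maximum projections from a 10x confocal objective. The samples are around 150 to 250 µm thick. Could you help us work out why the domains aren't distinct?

The likeliest cause is the maximum projection, which superimposes separate domains when a thick explant folds or tilts. Start by viewing your existing stacks as single slices and orthogonal views.

1. If the colours lie at different depths, it is projection overlap. Reimage at 20x with a 1 Airy unit pinhole and 1 to 2 µm steps, and project only thin substacks. Use coverslip spacers to avoid squashing, and clear overnight in 80% glycerol.

2. If the islands persist in single planes and follow healthy cells, the patterning may be real, since surgery and healing can displace or respecify tissue. Compare uncultured and unoperated cultured embryos, and standardise the cuts and stage if only operated samples are affected. If you remove the node and streak, the neural plate halves can collide and fold back into the gap, leaving forebrain patches behind hindbrain. Check by time-lapse, and try pushing the cut edges together and confining the explant with a close ring of small soldering iron burns in the vitelline membrane.

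3. If identical spots appear in both channels, suspect dying cells or trapped hairpins. Look for condensed nuclei with DAPI and run a no-probe control. Trim off yolk, open cavities, snap-cool hairpins separately and lengthen the washes.

4. If one channel is a faint copy of the other, check for bleed-through with single-probe samples and scan sequentially.

Also check your markers' normal expression at this stage, since OTX2, for example, extends through the midbrain and into non-neural tissue. If the stacks remain ambiguous, cut 15 to 20 µm cryosections of the stained explants, as the signal generally survives.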